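When has a transplant of gut bacteria taken hold? In antibiotic-treated mice, total bacterial numbers rebound within days, even without a transplant. A donor-like community takes about a week to establish after tube-feeding, so the total announces success too soon.

Malaria parasites offer another false assurance. A drug pulse can increase staining for an early sexual marker without producing more sexual forms, possibly because only a few genes respond. In both fields, the convenient sign can appear without the desired outcome.

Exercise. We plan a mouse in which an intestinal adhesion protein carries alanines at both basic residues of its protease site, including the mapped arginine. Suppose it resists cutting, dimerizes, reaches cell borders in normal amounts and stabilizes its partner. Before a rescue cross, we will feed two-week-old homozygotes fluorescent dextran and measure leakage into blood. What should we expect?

Solution. All the reassurance concerns presence and assembly, which can survive the failure of a harder task. Protein abundance matches bacterial load, partner binding matches the early marker, and barrier function is the outcome still unmeasured. Predicting a tight gut would therefore be overconfident.

The analogies cannot give the size of the defect. For this particular protein, expect leakage tens of times above normal and early death resembling the null. Structural damage or excessive blockade of useful cleavage may be responsible.

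Build the allele with glutamine at the mapped P1 arginine alone. That prevents most excess cutting with much less leakage, though some remains. Before crossing, compare its permeability, histology and survival with wild-type, protease-null and substrate-null animals, and proceed only if it is clearly healthier than the substrate null.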